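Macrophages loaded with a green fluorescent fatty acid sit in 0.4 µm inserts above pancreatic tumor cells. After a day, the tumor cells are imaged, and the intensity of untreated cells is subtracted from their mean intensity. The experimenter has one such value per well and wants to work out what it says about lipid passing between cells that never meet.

Suppose uptake is proportional to dose. Let S be the signal available from small carriers, such as albumin and exosomes, and L that from large vesicles and droplets. Without a barrier, recipients show U = S + L.

A membrane passing all small carriers and a fraction p of large ones gives F = S + pL. When S and p are near zero, F vanishes even if L is substantial. An insert alone therefore cannot distinguish absent transfer from blocked transfer, and U must also be measured.

To obtain U, let labeled, washed macrophages condition dye-free medium for 24 hours. Remove cells at 300 × g for five minutes, confirm their absence, and apply the fresh, unfiltered medium with its floating lipid. Inserts differ in dose and timing, so obtain F by filtering part of that batch at 0.4 µm. The fraction lost is then 1 − F/U = (1 − p)L/(S + L).

If U exceeds a final-wash control, contact is unnecessary. A loss near one suggests large carriers, although this model only infers size. Filter albumin-bound probe alone to check adsorption, and image isolated particles.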